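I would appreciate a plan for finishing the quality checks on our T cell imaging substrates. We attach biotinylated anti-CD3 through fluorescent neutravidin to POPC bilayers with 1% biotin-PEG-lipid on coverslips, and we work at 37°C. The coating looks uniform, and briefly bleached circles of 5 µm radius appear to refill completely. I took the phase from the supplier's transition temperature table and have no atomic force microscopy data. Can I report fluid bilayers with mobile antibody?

Quantify the recovery curves you already have, since they provide the evidence your claim needs. After correcting for background and imaging fade, calculate the mobile fraction as R = (final − postbleach)/(prebleach − postbleach). For a uniform circular bleach, use D = 0.224w²/t. Your 5 µm radius makes this 5.6 µm² divided by the half-time in seconds.

A transition table can mislead when a bilayer sits only a few degrees above its melting range. There, neutravidin attachment can apparently generate unresolved gel domains while recovery remains complete, and I would ask for atomic force images before and after coupling, plus a fluid diffusion reference. POPC, however, melts near −2°C, nearly forty degrees below your imaging temperature. Protein-induced gel is unlikely with that margin, so the table is a sound guide and those extra measurements are unnecessary.

Sample several positions on independently made coverslips before adding cells. If R is close to one throughout, report fluid bilayers with mobile antibody, state D, R and the temperature, and begin your imaging.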